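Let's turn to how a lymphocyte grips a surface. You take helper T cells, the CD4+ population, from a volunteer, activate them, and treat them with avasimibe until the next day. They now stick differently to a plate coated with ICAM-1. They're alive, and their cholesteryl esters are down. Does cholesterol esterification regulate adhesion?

You can't tell yet, because this drug also turns down glucosylceramide synthase. Plasma membrane ceramide climbs, and hexosylceramide sinks about as far as with D-PDMP, an inhibitor of that enzyme. We have little evidence so far, so measure both lipids yourself.

Then try your adhesion assay with pactimibe, which stops esterification and spares the synthase, and with eliglustat, which selectively stops the synthase. If just pactimibe copies avasimibe, with sphingolipids steady, lean towards esterification. If just eliglustat does, lean towards the synthase. Would matching D-PDMP be enough? No, because it hits other targets too.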